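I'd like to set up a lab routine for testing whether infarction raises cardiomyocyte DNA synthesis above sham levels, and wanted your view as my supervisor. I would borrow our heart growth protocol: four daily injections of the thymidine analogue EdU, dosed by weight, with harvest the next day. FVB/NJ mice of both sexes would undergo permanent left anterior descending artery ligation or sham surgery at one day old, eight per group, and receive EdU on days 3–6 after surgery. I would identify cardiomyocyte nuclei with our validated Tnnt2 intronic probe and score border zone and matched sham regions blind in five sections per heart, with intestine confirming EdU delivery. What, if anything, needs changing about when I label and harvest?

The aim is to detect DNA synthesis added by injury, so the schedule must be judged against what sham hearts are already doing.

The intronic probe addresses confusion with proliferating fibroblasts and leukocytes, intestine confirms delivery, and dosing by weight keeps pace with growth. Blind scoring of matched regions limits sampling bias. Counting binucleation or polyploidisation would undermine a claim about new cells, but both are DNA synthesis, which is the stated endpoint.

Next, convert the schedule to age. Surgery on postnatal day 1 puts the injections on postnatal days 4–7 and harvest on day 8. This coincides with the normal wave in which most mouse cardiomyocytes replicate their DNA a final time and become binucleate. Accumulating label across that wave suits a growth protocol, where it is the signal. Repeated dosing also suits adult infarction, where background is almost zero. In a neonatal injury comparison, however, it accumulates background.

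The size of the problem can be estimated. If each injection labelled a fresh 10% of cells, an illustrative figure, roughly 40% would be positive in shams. The deciding question is whether such a baseline leaves room for an increase, and even on that figure about 60% remain unlabelled. Raising recruitment from 10% to 13% per injection would give roughly 52% against 40%, so repeated dosing accumulates the injury signal along with the background. Saturation is unlikely because injected EdU is available for only a few hours at most. Daily pulses miss cells that replicate entirely between doses, as well as those that do so outside the window. The shams are the same age and are scored in matched regions, so the developmental contribution is measured directly.

The window also suits the biology. A heart injured at one day old mounts its regenerative response largely within the following week, and four injections cover that period without requiring the peak day to be known. Harvest a day after the last dose allows ample time for incorporation, while the one or two divisions possible since the first should leave the label readily detectable. Whether labelled cells then divide or become binucleate matters only for a claim about new myocytes, which is not being made.

Nothing about the timing needs changing. Give EdU on days 3–6 after surgery and harvest on day 7, as proposed.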